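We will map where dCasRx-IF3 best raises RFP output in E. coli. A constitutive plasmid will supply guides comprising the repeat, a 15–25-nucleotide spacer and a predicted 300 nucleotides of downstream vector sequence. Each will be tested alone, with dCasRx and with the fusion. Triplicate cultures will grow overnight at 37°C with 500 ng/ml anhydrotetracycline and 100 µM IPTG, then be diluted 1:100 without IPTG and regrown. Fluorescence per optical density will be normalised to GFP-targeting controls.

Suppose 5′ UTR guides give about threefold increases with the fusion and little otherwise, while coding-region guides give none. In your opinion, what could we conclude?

The feature I would think hardest about is the predicted 300-nucleotide tail. It could fold back on a spacer, alter guide stability or interact with other RNAs. To create your result, though, it would have to raise RFP only with 5′ UTR spacers and only when IF3 is attached to dCasRx. The same tail is present in the guide-alone, dCasRx and GFP-targeting conditions, so a direct or general effect should appear there or normalise away. Unprotected RNA beyond the spacer may well be trimmed by host nucleases, too. The tail could change the magnitude or the ranking of individual guides, but it is an unlikely source of the overall pattern.

A second consideration is that an inactive guide might simply bind poorly, especially with a short spacer or where ribosomes are moving through the coding region. That limits the explanation you can give for those negatives, but they remain valid results for choosing where this tool works. Likewise, regrowth without IPTG reduces new reporter synthesis and dilutes existing RFP, but it does so across matched cultures and should not produce a fusion-specific, position-specific increase.

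I think you could conclude that dCasRx-IF3 raises RFP output about threefold when directed to the 5′ UTR, that the increase depends on the IF3 fusion, and that the UTR is the best target region among those tested. The small effects of guide alone and dCasRx argue against simple antisense opening or protein binding being sufficient. The pattern fits local stimulation of translation initiation, although fluorescence alone cannot separate that from increased mRNA abundance, so measure rfp mRNA if you want to make that mechanistic claim. I would take the best UTR guides forward, treating a cleaner terminator as a possible optimisation that the conclusion does not depend on.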